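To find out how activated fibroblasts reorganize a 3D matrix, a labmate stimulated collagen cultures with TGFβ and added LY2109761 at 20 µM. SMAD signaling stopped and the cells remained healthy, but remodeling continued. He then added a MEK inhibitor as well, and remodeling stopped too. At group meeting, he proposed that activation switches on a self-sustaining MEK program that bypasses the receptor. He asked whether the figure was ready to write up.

Titrate LY2109761 against remodeling, and include gels that receive it without TGFβ, before writing this up. The compound can suppress remodeling at roughly 2 µM and induce it at 20 µM by activating ERK. Because the cells stay viable and SMAD stays blocked, he may have created the very program he is describing.

The MEK result cannot resolve this. Blocking MEK stops remodeling whether TGFβ or the drug started it.

He should compare 0, 0.25, 0.74, 2.2, 6.7 and 20 µM in the same DMSO concentration, capped at 0.2%, giving half the gels TGFβ 90 minutes later. He should examine remodeling dose by dose before fitting anything, and blot for phosphorylated and total ERK. If remodeling falls and then returns, and the highest dose alone lifts it above vehicle, the bypass claim loses its support. The claim becomes worth pursuing if remodeling persists at doses that silence SMAD without stimulating ERK or remodeling on their own.

This behavior has been characterized in only one culture system, so he needs to locate his own working range.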